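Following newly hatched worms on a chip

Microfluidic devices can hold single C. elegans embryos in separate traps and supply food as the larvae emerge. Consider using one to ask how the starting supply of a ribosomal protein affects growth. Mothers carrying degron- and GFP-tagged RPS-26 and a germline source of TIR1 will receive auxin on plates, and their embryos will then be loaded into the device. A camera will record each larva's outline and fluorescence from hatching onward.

However precise the device, the experiment depends on the strain loaded into it. Choose sun-1p::TIR1, with which maternal auxin reduces hatchling RPS-26 and slows early growth. A gld-1p::TIR1 line leaves hatchling levels unchanged, so selecting any promoter described as germline risks comparing two undepleted groups. That line may act in the wrong place or period, or it may produce insufficient TIR1. Neither account is established, and other insertions or targets could behave differently.

Rear well-fed mothers at 25°C without auxin. At L4, move them to 250 µM IAA for 24 hours, then collect the embryos and load them in auxin-free medium. Fill neighboring traps with embryos from untreated mothers of the same strain, because the ribosomal tag slightly reduces body size.

Measure GFP per pixel as each larva hatches, expecting the treated group to average about a tenth lower. Acquire frames every 10 minutes and calculate growth between about 2.5 and 6 hours, ahead of the recovery that occurs during L1. Interpret growth only from runs in which the drop at hatching is confirmed.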